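Bacterial DNA turns up in sputum RNA even after a DNA-removal column. My reading suggests that tough bacteria probably survive the buffer intact, carrying their DNA past it. Breaking them first with ceramic beads lets the column work.

In fixed rat brain, vessels most thickly wrapped by astrocytes often barely stain for the vessel marker collagen IV, possibly because antibody cannot get through. Those stretches drop out of measurements. Both methods seem to overlook whatever is best covered.

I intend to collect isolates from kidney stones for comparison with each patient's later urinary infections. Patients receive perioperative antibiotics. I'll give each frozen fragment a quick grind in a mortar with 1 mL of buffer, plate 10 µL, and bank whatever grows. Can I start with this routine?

My targets also have a covering, so I should expect to lose some. Mineral corresponds to the bacterial wall or astrocyte sheath, and probably holds cells back from the plate. A missed isolate would make a relapse look like a new infection. Unlike the sputum workers, though, I must keep my bacteria alive.

I'll change the grinding first. Stones can yield just one to ten colonies, so somewhat poorer release can leave none. Brief bead beating appears to gain more through release than it loses through damage. I'll use metal beads, 1 mL of buffer and one 15-second run at about 8,000 rpm, then bank even lone colonies, checking them against processing blanks.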